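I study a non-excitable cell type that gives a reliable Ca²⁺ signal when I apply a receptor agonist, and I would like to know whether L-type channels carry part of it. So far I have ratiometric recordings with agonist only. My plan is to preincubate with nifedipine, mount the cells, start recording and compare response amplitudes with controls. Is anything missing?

Your recording starts after the drug arrives, so its baseline could already contain a response. Even 1 µM nifedipine can raise Ca²⁺ in some non-excitable cells, though how widely is uncertain. Begin by substituting 50 mM KCl for equimolar NaCl. If cells answer the agonist but not potassium, L-type entry is improbable. If both work, record two untreated minutes, then the entire five-to-ten-minute nifedipine application, with matched vehicle runs. Proceed to agonist only if the trace stays level. Should it climb, rely on depolarisation and an unrelated blocker, likewise tested alone.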